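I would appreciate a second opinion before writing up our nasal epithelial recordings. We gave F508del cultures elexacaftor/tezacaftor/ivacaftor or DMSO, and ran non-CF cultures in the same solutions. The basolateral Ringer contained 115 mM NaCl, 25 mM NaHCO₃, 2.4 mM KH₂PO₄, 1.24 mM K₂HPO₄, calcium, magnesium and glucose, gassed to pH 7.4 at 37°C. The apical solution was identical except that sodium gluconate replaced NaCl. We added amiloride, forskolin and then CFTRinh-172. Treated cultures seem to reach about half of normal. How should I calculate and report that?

You can analyze these recordings in the usual way. Before trusting a percentage like yours, I check whether the baths lacked phosphate or the apical side lacked sodium. Either condition can depress corrected F508del current relative to wild-type and make rescue look too small. Your Ringer supplies about 3.6 mM phosphate to both surfaces, and the gluconate substitution keeps sodium at the apical membrane. That concern does not arise here, so there is no reason to change solutions or repeat the work.

I would proceed as follows.

1. Apply your normal acceptance criteria for resistance and baseline stability, using the same rules for all three groups. Record how many inserts you exclude and why.
2. For each insert, read the plateau just before CFTRinh-172 and subtract the settled current after it. Express this difference per square centimeter and call it I.
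3. Use I as the main outcome. Triple-treated cells carry considerable CFTR current before forskolin is added, so the forskolin step alone would miss part of the rescue. You can show that step as a secondary measure.
4. Average the replicate inserts for each donor and treatment. Donors are your biological replicates, so base the uncertainty on them, including the variation among non-CF donors.
5. Calculate 100 × I(treated)/I(non-CF) for each F508del donor, using the non-CF mean as the denominator. Do the same for DMSO and plot the two values together, so that readers can see how much the drugs added.
6. Give the absolute currents and a representative trace from each group. In the methods, list both bath recipes, the treatment duration and the drug concentrations.

If the calculation still comes to about half, report that treated cultures reached about half of non-CF CFTR current under your recording conditions. The figure needs no adjustment.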